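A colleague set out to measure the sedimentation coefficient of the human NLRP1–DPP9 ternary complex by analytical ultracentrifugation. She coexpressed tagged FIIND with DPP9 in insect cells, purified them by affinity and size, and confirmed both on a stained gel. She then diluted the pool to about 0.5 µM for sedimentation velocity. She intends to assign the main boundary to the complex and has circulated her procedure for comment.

That boundary will probably represent mostly DPP9 dimer. FIIND remains one tight particle after cleaving itself, so her preparation has little free UPA for ternary assembly. Binary binding can survive purification, yet occupancy follows F/(Kd + F). With free FIIND (F) near 0.5 µM and Kd around 3 µM, only about 15% of sites are filled.

She should additionally express UPA, with SUMO attached directly to residue 1213. As reports are inconsistent, she should sediment both preparations, look for a faster species requiring added UPA, and confirm roughly 250–265 kDa by SEC–MALS.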